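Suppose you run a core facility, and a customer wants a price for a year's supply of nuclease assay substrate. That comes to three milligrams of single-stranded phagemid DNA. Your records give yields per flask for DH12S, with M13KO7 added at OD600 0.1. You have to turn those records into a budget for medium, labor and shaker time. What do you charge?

A quick extrapolation would bill for several times too many flasks. Here, you harvest in proportion to the cells you originally infect, and those cultures were sparse. Grow each 200 mL flask to 0.6, then add three to five phage per cell. Anything beyond that buys nothing. Good flasks can exceed 300 micrograms, so provisionally budget ten, plus spares. Don't economize by diluting one infected starter among them, because you may harvest nothing. Experience varies between labs, so compare densities and dilution on a gel before you send the quote.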